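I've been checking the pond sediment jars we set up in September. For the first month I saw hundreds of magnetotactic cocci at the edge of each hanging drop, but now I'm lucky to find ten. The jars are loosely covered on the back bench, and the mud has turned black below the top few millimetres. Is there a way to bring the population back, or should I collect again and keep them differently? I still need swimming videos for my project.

I'd collect again, but try reviving the old jars too. Blooms of cocci often fade after a month or two, and black mud so near the surface suggests that sulfide has built up and squeezed their low-oxygen habitat upwards.

1. Check whether they have simply moved. Sample the top few millimetres of mud and the water just above it. In the northern hemisphere, hold a magnet's south pole against the glass, about 1 cm above the mud, for 20 to 30 minutes, then pipette from that spot. This may give you enough to film today.

2. If numbers stay low, especially with a rotten egg smell, remove decaying debris and gently replace half the water with pond water. Add no nutrients and check weekly for a month, though recovery isn't guaranteed.

3. Meanwhile, collect the top few centimetres of sediment from several spots, avoiding leaf litter. Fill several jars half to two thirds with mud, add pond water, and keep them loosely covered, cool and in dim light. Replace evaporation with distilled water.

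Film as soon as a jar gives good numbers. Cocci swim fast, so use 60 frames per second or more, with a 20x or 40x objective. Let them gather at the drop's edge, then reverse the magnet to catch them swimming away together.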